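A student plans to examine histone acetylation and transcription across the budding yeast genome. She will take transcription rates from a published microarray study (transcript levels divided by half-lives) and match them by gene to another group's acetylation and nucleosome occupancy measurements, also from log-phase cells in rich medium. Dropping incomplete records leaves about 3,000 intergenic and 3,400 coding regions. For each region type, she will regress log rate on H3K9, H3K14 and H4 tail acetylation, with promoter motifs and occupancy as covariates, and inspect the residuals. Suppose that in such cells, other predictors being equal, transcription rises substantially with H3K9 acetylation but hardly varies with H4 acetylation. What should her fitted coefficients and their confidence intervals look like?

A multiple regression coefficient estimates the change in log transcription rate per unit of one predictor with the others held fixed. Its precision depends on residual scatter, sample size and how much that predictor varies independently of the rest. With about 3,000 observations and standardized variables, an uncorrelated predictor would have a standard error of roughly 0.015. Acetylation marks tend to occur together, which might double this, giving 95% intervals of roughly ±0.03 to ±0.06.

Could the choice of microarray study alter the pattern? Rates differ between laboratories, particularly when calculated from half-lives, but random error in the response mainly widens the intervals, and a compressed measurement scale shrinks all the coefficients together. To erase or reverse the contrast, errors would have to track one acetylation mark strongly after adjustment for the other predictors. There is no reason to expect that from independent measurements of cells in matching growth conditions.

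She should therefore find **a clearly positive H3K9 coefficient, with a fairly narrow interval well above zero, and an H4 coefficient near zero, with a similarly narrow interval that includes zero or lies close to it**. This should hold for both intergenic and coding regions. With so many genes, a tiny H4 coefficient could reach statistical significance, but its interval would still contain only small effects, far below that of H3K9.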